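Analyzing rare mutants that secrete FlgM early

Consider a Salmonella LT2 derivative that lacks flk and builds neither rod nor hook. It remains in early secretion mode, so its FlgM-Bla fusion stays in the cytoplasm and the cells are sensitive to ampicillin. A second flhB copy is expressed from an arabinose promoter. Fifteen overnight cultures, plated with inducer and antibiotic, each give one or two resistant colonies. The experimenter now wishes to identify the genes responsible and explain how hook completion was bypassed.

First ask whether each mutant uses the flagellum at all. Masking recessive flhB mutations enriches secY (prl) alleles, which export signal-less proteins through Sec and escape any survey of flagellar genes. Be prepared to set aside about half the isolates, although this estimate has a narrow basis and should be checked in each collection.

Introduce a fliP deletion. In strains that still grow on ampicillin, inspect secY and look for a flgA signal-peptide fusion.

Among the remainder, suspect an impaired export pore and sequence fliQ before fliP and fliR. Remove fliK and reinstate flk in separate strains, expecting each change to block late export. Dependence on FliK is no evidence of a longer structure, because an impaired pore is thought to detain FliK until it acts on FlhB. Reduced ampicillin MICs with FlgE-Bla and FliK-Bla in rodless cells support the diagnosis, while unchanged MICs leave it open.

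To find further classes, complement any repeatedly isolated recessive allele in the parent and perform another selection.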